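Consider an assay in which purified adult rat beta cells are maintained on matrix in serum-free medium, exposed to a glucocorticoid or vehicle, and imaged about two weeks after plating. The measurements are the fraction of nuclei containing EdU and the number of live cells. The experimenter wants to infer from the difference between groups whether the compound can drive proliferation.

Fix the first dose at day 3 or earlier. To see why, write approximately:

Extra labeling = fraction responsive at first dose × fraction of those recruited during the pulse.

The first factor can approach zero by day 6 despite excellent survival. A zero product then reveals nothing about the compound, so counting backward from imaging can mislead. After an early start, continuous exposure sustains recruitment for about two weeks. Hence, with the start fixed, treatment duration = endpoint day − start day.

Evidence for this window is limited, so compare start days in other systems.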